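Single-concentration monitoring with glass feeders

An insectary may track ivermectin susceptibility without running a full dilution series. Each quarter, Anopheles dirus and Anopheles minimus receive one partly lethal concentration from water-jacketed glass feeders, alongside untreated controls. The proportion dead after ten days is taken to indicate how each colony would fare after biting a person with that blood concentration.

Fill the feeders with fresh whole blood. Substituting plasma at the same dose leaves more An. dirus alive and fewer An. minimus, so neither subtracting control deaths nor applying a common adjustment recovers the right answer.

Fix the adult diet as well, with multivitamins for the first 48 hours and 10% sucrose afterward. Longer supplementation can make An. dirus seem less susceptible. Early withdrawal avoids most of this and may still benefit control survival. Since that benefit is uncertain, initially compare treated and control mortality with cohort mates given only sucrose.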